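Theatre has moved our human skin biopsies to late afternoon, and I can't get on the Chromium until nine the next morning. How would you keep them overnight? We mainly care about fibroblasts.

I would keep the biopsies whole at 4°C and dissociate in the morning. Fibroblasts generally tolerate this well. Submerge them straight away in 5 to 10 ml of cold MACS Tissue Storage Solution or HypoThermosol, or DMEM with 10% serum if that is all you have.

The catch is the early start. Mincing, one to two hours in collagenase or Liberase with DNase at 37°C, straining and counting take about three hours, so begin by six. Adding dispase at roughly 2 U/ml to serum-free medium for the cold overnight hold lets you peel off the epidermis first, enriching for fibroblasts. Avoid leaving a finished suspension overnight, as it clumps and loses viability.

If six is unrealistic, slow-freeze small pieces in CryoStor CS10 and batch them for a later slot, accepting some loss of yield. Try your method on spare skin, aiming for over 80% viability, then treat every sample alike.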